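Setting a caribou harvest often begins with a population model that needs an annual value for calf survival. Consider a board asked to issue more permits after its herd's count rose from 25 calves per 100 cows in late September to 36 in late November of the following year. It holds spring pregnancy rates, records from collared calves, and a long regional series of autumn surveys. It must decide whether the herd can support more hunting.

The decision depends chiefly on whether the increase survives allowance for survey date. Because calves keep dying, a November count may seem a safe lower bound. Yet counts describe only the animals found, and observed ratios can rise through autumn, possibly because mothers rejoin visible groups late.

1. Fit the historical series as ratio = intercept + b × day of year + c × year, with a random intercept for herd. Treat growth and decline separately, since the rise may be much weaker during decline. Confirm that dates have not shifted in lockstep with year.

2. Select a reference day inside the sampled range. For each survey, calculate adjusted ratio = observed ratio − b × (survey day − reference day).

3. Recalculate at both confidence limits of b, whatever its significance, and include sampling error. If history is inadequate, allow two months to produce anything from a slight fall to a gain of roughly 20 calves per 100 cows. These are only scenarios, supported by observations from a single region.

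4. Divide each adjusted ratio, expressed per cow, by that spring's proportion of pregnant cows. This estimates survival to the reference day if cow mortality is negligible. Overlooking barren cows makes it too low.

5. Compare with collared calves over the same period. Catching only early-born calves overstates survival, so fit a Cox model with collaring date as a proxy for birth date, and average its predictions over the herd's birth-date distribution. Expect only partial agreement, with collars tending higher.

6. Run the harvest model across the whole resulting range, supplying winter and adult survival separately.

If timing and sampling error could account for the eleven additional calves, the counts do not justify additional permits. Matching future survey dates removes the need for adjustment, although grouping can still vary annually. The slopes do not apply outside autumn or to nearly complete counts.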